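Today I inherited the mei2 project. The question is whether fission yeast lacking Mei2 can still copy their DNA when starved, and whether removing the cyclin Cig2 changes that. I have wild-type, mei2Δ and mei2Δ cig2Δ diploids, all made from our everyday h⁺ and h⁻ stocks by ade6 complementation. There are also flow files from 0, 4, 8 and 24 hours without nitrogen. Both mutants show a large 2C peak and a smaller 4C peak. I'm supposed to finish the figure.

I can't interpret either peak yet. Being Ade⁺ says nothing about whether a cell expresses both P and M. A cell with only one should stay at 2C regardless of my deletions, and cells that mate could supply the 4C signal. Switching at mat1 probably generates such cells, but I don't know how many. PCR on the culture won't help, since a mixture would give both bands. These strains have no reporters, so I can't rescue the old files by gating on small, double-positive cells.

The main job is therefore new strains. I need prototrophic parents locked by H1Δ17, one with mat1-P linked to natMX and one with mat1-M linked to hphMX. Each deletion goes into both, using markers other than those two. I'll include a green map3 promoter reporter and a red mam1 promoter reporter. I also want wild type, mei3Δ for a true 2C arrest, and mei4Δ for replication with no spores.

I'll mate on malt extract agar and streak the next day onto yeast extract with both drugs. I must use the colonies promptly, before overgrowth starves them. They go into minimal sporulation liquid, with nitrogen and without amino acids, at OD600 0.025. When the overnight cultures reach 0.3–0.5, I'll wash three times in nitrogen-free medium and set them to 0.5. Synchrony may still be loose, so I'll add intermediate time points.

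Before comparing genotypes, I want to see red and green rising together, and wild type sporulating by 24 hours with no mating. My clump gate should leave around 70–95% of cells. Anything under 2C in wild type is probably spores.

I'll need microscopy too. Mei2-deficient diploids can replicate, but I should expect about a tenth to septate even with both reporters on, so I won't label a 4C peak as meiosis on its own.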